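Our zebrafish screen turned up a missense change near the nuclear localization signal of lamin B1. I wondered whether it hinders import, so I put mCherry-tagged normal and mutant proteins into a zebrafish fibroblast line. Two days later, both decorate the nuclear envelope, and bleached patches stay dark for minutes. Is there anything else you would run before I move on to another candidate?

Yes, test both proteins without their lipid anchor. Farnesylation can trap a faulty lamin at the envelope, producing both the rim and the persistent dark patch.

Change the CaaX cysteine to serine in each, then express all four constructs at comparable levels in your fibroblasts. Score localization at 24 and 48 hours and repeat the bleaching in matching compartments. Expect weaker rims from both unanchored proteins. What matters is extra cytoplasmic signal or mobility relative to unanchored wild type, suggesting impaired import, retention or assembly. Masking is unproven in fish, and this comparison checks for it.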